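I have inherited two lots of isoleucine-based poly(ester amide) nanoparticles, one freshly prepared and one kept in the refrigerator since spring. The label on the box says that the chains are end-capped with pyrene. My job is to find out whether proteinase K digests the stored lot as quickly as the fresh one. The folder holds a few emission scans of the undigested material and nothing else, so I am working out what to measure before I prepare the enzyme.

These spectra arise from end labels whose band intensities reflect their immediate surroundings. In the intact particles those surroundings look watery, perhaps because of amide groups, absorbed water or labels at the surface. So I should expect I_III/I_I near 0.61, rising to 0.67–0.69 with hydrolysis. If I waited for the familiar fall, I would miss the digestion.

The awkward part is that the ratio can turn over and settle around 0.65, possibly as fragments clump. Matching final values would not show that my lots behave alike. I need their peak times.

First I will check that both lots are purified and stabilized with poly(vinyl alcohol), for reproducible spectra. I will use 339 nm excitation, fine steps over 350–450 nm, and bandwidths of 2.5 nm for excitation and 5 nm for emission. My R is I(387 nm)/I(376 nm), once I have located the actual maxima.

Next, each lot gets its own baseline and a portion held in 2 mM NaOH at 37 °C for 24 hours. The supporting evidence is narrow, so this is my test of direction and span. I must also rule out an instant shift from base or enzyme, and read everything at 37 °C.

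Then I will run replicates in water at about 6.5 µg/mL particles and 167 µg/mL proteinase K, plus blanks without enzyme. I will scan minutes apart to begin with and regularly until the trace flattens, probably needing more than a working day.

I am looking for R(t) − R(0) to reach 0.03–0.08 only with enzyme. Three replicate standard deviations will be my provisional, unvalidated bar. Whichever lot peaks sooner is faster. I will claim neither percent digestion nor recovery.

Alongside, I will log light scattering counts at unchanged detector settings. Roughly a third should survive at the peak, meaning digestion is unfinished. I will distrust late diameters and request mass spectra to prove cleavage.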